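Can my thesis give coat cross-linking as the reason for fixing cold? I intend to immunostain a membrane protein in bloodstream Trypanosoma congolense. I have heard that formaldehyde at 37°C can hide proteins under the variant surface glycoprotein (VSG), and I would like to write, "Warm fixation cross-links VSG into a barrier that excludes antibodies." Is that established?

Best answer: That explanation is likely but unproven. Formaldehyde might damage epitopes directly, or chilling, spinning and resuspension might expose them.

The effect itself is established for GPI-PLC and ISG-70 with polyclonal antibodies in bloodstream T. brucei. Direct 37°C fixation leaves them undetectable despite Triton, while VSG and tubulin remain stainable. Chilling, pelleting, resuspending and fixing at 0°C gives staining whichever explanation holds.

Your species may differ, so start with that whole procedure and compare before trusting warm fixation. Write, "Warm fixation prevents detection of some T. brucei proteins, probably by cross-linking VSG."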